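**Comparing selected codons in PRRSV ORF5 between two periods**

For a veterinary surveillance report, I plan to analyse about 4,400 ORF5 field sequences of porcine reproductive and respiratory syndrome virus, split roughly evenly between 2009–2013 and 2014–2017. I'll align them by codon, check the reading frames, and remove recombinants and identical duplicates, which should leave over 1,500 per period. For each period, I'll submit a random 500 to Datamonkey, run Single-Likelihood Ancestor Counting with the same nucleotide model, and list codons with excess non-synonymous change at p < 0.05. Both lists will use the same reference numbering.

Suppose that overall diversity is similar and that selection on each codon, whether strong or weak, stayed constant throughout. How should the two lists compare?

SLAC reconstructs substitutions on a tree and tests whether each codon has more non-synonymous changes than expected. Whether a codon reaches p < 0.05 therefore depends on both the strength of selection and the number of substitutions captured in the sample.

Could the particular 500 sequences drawn change the list? It would matter little if every selected codon lay far beyond the threshold, but here some are only weakly selected. Each draw includes at most about a third of the available sequences and captures a different set of branches. At a weakly selected codon, a few substitutions more or fewer can move p from 0.03 to 0.15. SLAC is also conservative, so it will often miss such sites. Matching the model, sample size and diversity makes average power similar, but the two periods will still miss different codons.

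To see how large this effect is, repeat the draw perhaps 10 to 20 times within each period and record how often each codon is called. Before reporting a change at any site, test it directly by comparing dN/dS between periods, for example with Contrast-FEL and a correction for multiple testing.

Expect the lists to overlap only partly. Strongly selected, highly variable codons should appear in both, while weaker ones will often appear in just one, even though selection never changed. A codon's presence on only one list is not evidence that selection was gained or lost.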